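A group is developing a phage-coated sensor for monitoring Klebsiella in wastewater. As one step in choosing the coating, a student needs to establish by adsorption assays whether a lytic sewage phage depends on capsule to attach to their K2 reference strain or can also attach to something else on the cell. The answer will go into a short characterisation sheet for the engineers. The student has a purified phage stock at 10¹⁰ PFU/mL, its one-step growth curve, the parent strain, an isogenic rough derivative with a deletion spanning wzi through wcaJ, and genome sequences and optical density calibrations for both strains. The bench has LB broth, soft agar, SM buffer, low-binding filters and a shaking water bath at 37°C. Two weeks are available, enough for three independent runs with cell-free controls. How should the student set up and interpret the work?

The deletion removes capsule assembly and export functions, so the strain pair suits the question. The word "rough" could also imply loss of O antigen, which would confound the comparison, but that locus lies outside the stated deletion, and the existing genomes allow any secondary change to be seen. Capsule loss alters the relationship between turbidity and cell number, which the separate calibrations already address. Cell-free controls account for losses to filters and vessels, while the growth curve identifies when progeny would begin to mask adsorption.

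Plaque formation on the mutant would be a misleading readout, since a phage can attach without completing infection. Measuring free phage on parent lawns avoids that problem. A subtler risk comes from the customary dilution before separation, which can release reversibly bound particles. Weak attachment to another surface structure could then be missed, although it might still matter on a sensor. Whether this phage binds that way is unknown, but immediate filtration of undiluted samples should preserve such binding at no extra cost.

The student should therefore mix exponential cultures of each strain at about 2 × 10⁸ cells/mL in LB with phage at a multiplicity near 0.001, shaking at 37°C beside a cell-free control. Samples taken at about five times within the latent period should be filtered immediately, then diluted in SM and titrated on the parent. For each of the three runs, the negative slope of the natural logarithm of control-corrected free phage against time, divided by cell density, gives the adsorption constant. Clear depletion by the parent with none by the mutant supports capsule-dependent attachment, reported with the detection limit. Reproducible depletion by the mutant shows that another structure can bind the phage, although capsule may conceal it on the parent. The sheet should give both constants and state that the conclusion applies to this K2 background in broth.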